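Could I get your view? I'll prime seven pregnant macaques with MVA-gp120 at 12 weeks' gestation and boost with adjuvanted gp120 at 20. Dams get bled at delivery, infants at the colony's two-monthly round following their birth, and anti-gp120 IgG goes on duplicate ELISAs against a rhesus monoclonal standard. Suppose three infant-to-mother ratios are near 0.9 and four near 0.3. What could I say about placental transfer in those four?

The two halves of your ratio are measured at different times, so it helps to compare that gap with the lifetime of the antibody. Dams are bled at delivery, but an infant could be anywhere from a day to about 60 days old at the next colony round. Its placental supply stops at birth, milk adds very little circulating IgG in primates, and it is unlikely to make its own anti-gp120.

As a rough estimate, maternal IgG concentration in an infant macaque halves every two to three weeks, including dilution by growth. Falling from 0.9 to 0.3 takes about 1.6 half-lives, or three to five weeks, which fits easily within your sampling window. An infant born at 0.9 would read roughly 0.2 to 0.35 at one month and 0.05 to 0.1 at two months. Duplicate ELISA error of perhaps 10 to 20% is small beside that. Even two tidy clusters could arise simply from births bunching together or falling on either side of a round.

The boost timing could also matter. Term is around 23 to 24 weeks, so an early delivery might catch maternal titres rising before the fetus has caught up. That would genuinely lower the ratio at birth, but most dams will have about three weeks after boosting, so I would expect it to be the smaller effect.

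You could not conclude that those four had poorer placental transfer. The likeliest explanation is that they were older when bled, and all seven may have started with similar ratios. Collect cord blood, or infant blood within a day or two of birth, paired with the maternal sample. If that is impossible, record exact ages and take two or more bleeds per infant to extrapolate approximately back to birth. Low ratios would point to reduced transfer only if they persisted after that correction or in infants sampled at matching ages.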